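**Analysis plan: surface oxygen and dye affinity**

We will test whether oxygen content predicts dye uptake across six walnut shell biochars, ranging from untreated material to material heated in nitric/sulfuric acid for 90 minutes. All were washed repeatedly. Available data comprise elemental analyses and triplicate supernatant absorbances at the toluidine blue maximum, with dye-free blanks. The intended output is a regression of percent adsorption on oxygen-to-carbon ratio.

No percentage will enter the regression before spectral validation. Strong oxidation can cause persistent leaching of matter that appears to complex dye, lengthening its peak wavelength by approximately 35 nm. Dye-free blanks leave this uncorrected, so it could create the predicted trend.

Because its generality is uncertain, we will scan every material's supernatant. Blank-corrected peak position and shape must match dye-only controls within replicate scatter, and spiked leachates must match standards. Passing materials receive 100 × (control − residual)/control, calculated from concentrations. The rest will be reported as unquantifiable and excluded from regression and ranking.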